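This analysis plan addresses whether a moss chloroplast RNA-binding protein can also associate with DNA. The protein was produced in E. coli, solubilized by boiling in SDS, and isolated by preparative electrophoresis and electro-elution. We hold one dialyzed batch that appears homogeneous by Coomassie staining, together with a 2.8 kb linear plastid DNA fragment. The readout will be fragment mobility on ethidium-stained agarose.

The primary comparison will be RNase-treated versus mock-treated aliquots of equal age, because bacterial RNA can persist through this isolation and suppress a shift. How often this happens is unknown.

**Preparation.** We will identify contaminating bands by incubating 500 ng samples with buffer, DNase I (2 units), or RNases A and T1 (0.5 and 20 units) for 30 minutes at 37°C. Assay protein will receive the lowest RNase dose that clears RNA, and no DNase.

**Eligibility.** Weak or absent shifts will count only if treated protein is soluble, lacks RNA on a gel, and gives an A260/280 near 0.5–0.7 without digestion products. Failing that, we will try anion exchange or on-column 4–8 M urea washes with refolding, then recheck.

**Assay.** Both aliquots will be titrated from 0.1 to 0.8 µg against 15 ng fragment. Controls will comprise fragment alone, fragment with every carried-over RNase concentration, and each aliquot without fragment, since co-purified DNA may migrate differently after digestion.

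**Decision.** We will conclude that binding occurs in vitro if free fragment declines with dose, protein-only lanes lack the shifted band, and RNase alone shifts nothing.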